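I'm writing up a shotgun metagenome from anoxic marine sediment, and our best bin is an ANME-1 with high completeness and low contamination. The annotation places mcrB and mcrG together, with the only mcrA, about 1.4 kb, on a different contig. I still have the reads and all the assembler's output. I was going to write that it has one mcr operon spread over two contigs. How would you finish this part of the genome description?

Hold that sentence until you have searched the DNA after mcrG. Some ANME-1 carry both a 1.7 kb operon mcrA and a shorter duplicate, and only the duplicate gets annotated when assembly interrupts the operon.

Extract the sequence from mcrG to the contig end and compare all six translations with full-length ANME-1 McrA. Use nucleotide alignment if it is very short. Next, measure how far your annotated mcrA is from its contig ends and look for XerC/XerD-type integrases on either side. Align both sequences to one reference to see whether they repeat or complement each other, allowing for assembler overlap. Finally, check junction reads, the assembly graph, and each contig's coverage and taxonomy.

An integrase-flanked gene plus a fragment after mcrG supports "a probable mcrBGA operon interrupted by assembly, and a separate truncated mcrA." If your gene runs off its contig and complements the fragment, your original sentence remains plausible. With too little sequence to search, say copy number is unresolved. Only metagenomic assemblies support the duplication so far, so consider PCR confirmation, and don't infer impaired methane oxidation.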